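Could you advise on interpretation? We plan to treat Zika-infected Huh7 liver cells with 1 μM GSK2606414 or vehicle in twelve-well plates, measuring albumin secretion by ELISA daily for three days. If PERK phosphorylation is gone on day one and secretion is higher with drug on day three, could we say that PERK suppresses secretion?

You would be equating a drug's effect with its target's function, and that fails whenever a linked process responds too. In bacteria, aminooxyacetate can raise the sulfide output it should lower, probably by also blocking sulfide-consuming enzymes. Here I would suspect the neighbouring sensor IRE1α. If it also limits secretion, you could blame PERK for too much.

In Zika-infected A549 cells, this inhibitor partly lowers IRE1α phosphorylation at 48 and 72 hours but not 24, by an unknown route, and titration doesn't isolate PERK. Huh7 cells may differ. To find out, blot PERK, phospho-IRE1α and total IRE1α each day, since ATF4 and spliced XBP1 can disappear while the sensors remain phosphorylated. If IRE1α shifts, confirm by PERK depletion before making your claim.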